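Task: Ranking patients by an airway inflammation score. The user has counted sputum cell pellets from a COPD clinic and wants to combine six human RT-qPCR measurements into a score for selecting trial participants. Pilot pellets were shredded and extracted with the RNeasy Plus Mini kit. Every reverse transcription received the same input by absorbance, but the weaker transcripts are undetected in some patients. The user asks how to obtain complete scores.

Sputum carries bacteria whose DNA can persist despite a gDNA eliminator column, probably because they withstand the lysis buffer. That DNA reads as RNA by absorbance, so underloaded reactions may miss weak transcripts.

Re-extract before scoring. Give each million cells a 5-minute vortex in Buffer RLT Plus containing 0.5 and 1.0 mm ceramic beads. Centrifuge for 1 minute at 12,000 × g, then apply the supernatant to the eliminator and finish purification. Avoid repeated DNase treatment, which degrades RNA. This remedy has had little testing, so confirm clearance with universal bacterial PCR, omitting reverse transcription.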